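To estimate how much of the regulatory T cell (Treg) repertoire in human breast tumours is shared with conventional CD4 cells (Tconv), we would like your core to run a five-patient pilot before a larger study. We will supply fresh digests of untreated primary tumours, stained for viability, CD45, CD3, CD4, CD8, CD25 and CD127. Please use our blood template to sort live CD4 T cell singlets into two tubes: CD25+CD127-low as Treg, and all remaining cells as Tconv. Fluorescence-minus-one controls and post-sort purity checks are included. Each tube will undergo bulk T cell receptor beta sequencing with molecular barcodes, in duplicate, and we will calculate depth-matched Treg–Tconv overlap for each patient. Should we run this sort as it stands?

Your overlap estimate depends on how often cells of one type land in the other tube, so that is the rate to consider. Molecular barcodes, duplicates and depth matching handle amplification and sampling well, but they will faithfully reproduce any misclassification.

In blood, CD25+CD127-low is a good proxy for Tregs because few conventional cells are activated. In tumours, Tconv responding to antigen can raise CD25 and lower CD127, entering that gate. Meanwhile, collecting all remaining cells puts every CD25-dim Treg in the Tconv tube. Fluorescence-minus-one controls define background, and purity checks confirm that cells fall within the chosen gates, so neither detects these errors.

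Would the errors be large enough to matter? Suppose an expanded Tconv clone contributes 200 cells and just 5% cross the boundary. Ten cells then enter the Treg tube, enough for the clone to appear shared in both duplicates. Activated clones are also likely to be the expanded ones, so a modest error could dominate your result. Tighter gates would reduce spillover but discard the activated cells in which real sharing is most interesting. Adding FOXP3 would help only partly, since activated human Tconv can express it too.

We therefore would not run the sort as it stands. For these five patients, we would sort total live CD4 T cells for single-cell RNA and paired receptor sequencing, then assign identity from a broad Treg programme, including FOXP3, IKZF2, IL2RA and CTLA4, against conventional effector genes. You will sample fewer cells and miss more rare clones, but can calculate overlap among confidently assigned cells and report ambiguous ones separately. Please include barcoded CD25 and CD127 antibodies, so the pilot also shows how much apparent sharing the blood gate would create and whether the cheaper bulk sort can serve the larger study.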